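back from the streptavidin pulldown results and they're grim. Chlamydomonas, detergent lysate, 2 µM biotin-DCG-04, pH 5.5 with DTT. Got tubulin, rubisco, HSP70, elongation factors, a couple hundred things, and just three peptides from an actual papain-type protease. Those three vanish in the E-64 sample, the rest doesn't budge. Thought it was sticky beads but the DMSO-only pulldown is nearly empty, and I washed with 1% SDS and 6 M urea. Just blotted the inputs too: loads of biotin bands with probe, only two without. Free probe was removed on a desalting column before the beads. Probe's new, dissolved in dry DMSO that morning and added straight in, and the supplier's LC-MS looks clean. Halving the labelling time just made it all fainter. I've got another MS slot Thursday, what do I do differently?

Your controls point to nonspecific covalent labelling, so harsher washes won't help. My best bet is the probe's form. Standard DCG-04 is an ethyl ester, which can label abundant proteins and swamp scarce proteases. The free acid can be more selective, probably because its carboxylate helps position it in the active site. Before Thursday, use blots to test these changes:

- Hydrolyse the probe just before use. Mix 1 µl of 1 mM DMSO stock, 8 µl water and 1 µl of 100 mM NaOH, giving 100 µM. Leave for one hour at room temperature, no longer, as base can damage the epoxide.
- Proteases may prefer either form, so titrate both at 0.1, 0.3 and 1 µM, each with and without 50 µM E-64 pretreatment for 30 minutes.
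- Compare pH 5.5 with 6.5, using fresh, detergent-free lysate, since acid or detergent can unfold proteins and expose cysteines. Spin out any precipitate before labelling.
- Quench by precipitating the protein before heating or adding urea, since leftover probe can label denatured proteins. If you denatured before desalting, fix this first.

Scale up whichever condition gives the clearest E-64-sensitive bands, ideally in triplicate, and rank hits by competition. If none does, postpone and concentrate the proteases by ammonium sulfate fractionation.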